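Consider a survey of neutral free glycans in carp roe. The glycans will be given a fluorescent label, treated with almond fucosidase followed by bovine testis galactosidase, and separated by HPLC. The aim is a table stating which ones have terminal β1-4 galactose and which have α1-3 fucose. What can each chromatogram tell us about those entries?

A shift requires both that a residue is present and that the enzyme removes it. No shift therefore implies absence only if removal is assured. It is not assured for zebrafish egg glycans assigned Galβ1-4Gal caps, which resist both enzymes, though no figure exists for how strongly. Carp may differ, so check. Obtain MS compositions, subtract the core hexoses and one galactose per antenna, and treat any remainder as a possible cap. For those peaks, enter "absent" only after the digest cleaves a capped, fucosylated standard's antenna or an independent method agrees. Otherwise, enter "unresolved."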